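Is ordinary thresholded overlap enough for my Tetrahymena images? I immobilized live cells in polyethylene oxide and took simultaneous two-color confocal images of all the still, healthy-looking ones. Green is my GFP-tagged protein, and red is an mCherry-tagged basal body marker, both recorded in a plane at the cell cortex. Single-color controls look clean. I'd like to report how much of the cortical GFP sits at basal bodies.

Most people would threshold each channel and score all the healthy cells, and that is right here. Sum the GFP intensity in pixels belonging to both masks, then divide by the sum within the GFP mask.

Extra screening is needed when FM4-64 serves as an endosome marker. Tetrahymena left under a coverslip, particularly in polyethylene oxide, can form apparent multivesicular phagosomes that accumulate that dye and get counted as endosomes. Your red signal is a basal body protein at the cortex, so there is no dye for them to collect. Go ahead with the cells you have.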